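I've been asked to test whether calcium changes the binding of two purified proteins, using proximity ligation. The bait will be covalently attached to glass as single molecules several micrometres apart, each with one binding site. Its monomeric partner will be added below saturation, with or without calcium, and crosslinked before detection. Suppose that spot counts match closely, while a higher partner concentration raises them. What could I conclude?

An unchanged number of objects can conceal recruitment when units pile into a place too small to resolve. I think of STIM1 and Orai1, which gather at membrane junctions when calcium stores empty. Their ligation spots can grow without becoming more numerous, perhaps by merging. Results vary among labs, so in cells I'd check count, area and intensity against my own controls.

But piling up requires that pairs can get near one another. My baits are fixed micrometres apart, and each holds one partner. Calcium can't move them together, so any additional pair that I detect must appear as a separate spot. The higher concentration would show that the count has room to rise.

I'll count spots per field in the ordinary way. If the counts match, I'll report no detectable effect of calcium on binding under these conditions.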